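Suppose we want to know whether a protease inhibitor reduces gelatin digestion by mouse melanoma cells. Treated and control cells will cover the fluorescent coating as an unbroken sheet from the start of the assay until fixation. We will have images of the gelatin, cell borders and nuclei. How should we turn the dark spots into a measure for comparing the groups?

Begin with where a spot can lie. A field of area F consists of covered area C and open area F − C. Every visible spot belongs to one of these, so the total T equals underlying spots U plus outside spots O.

In sparse cultures of one mouse melanoma line, O can change far more than the count beneath each degrading cell. Measuring U alone then misses a change, and measuring T hides where it happened. Such cultures need a separate readout, O ÷ (F − C), compared with a cell-free blank.

Here the sheet is unbroken throughout, so C = F. There is no open area, O is zero, and T = U. The distant readout would have no denominator. Whether the protease acts at the cell surface or after release, every spot it makes lies beneath a cell.

Ordinary under-cell scoring therefore captures all the spots. Calculate 100 × cells with underlying spots ÷ all cells, and underlying spots ÷ degrading cells, and compare treated with control cultures on those two measures.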